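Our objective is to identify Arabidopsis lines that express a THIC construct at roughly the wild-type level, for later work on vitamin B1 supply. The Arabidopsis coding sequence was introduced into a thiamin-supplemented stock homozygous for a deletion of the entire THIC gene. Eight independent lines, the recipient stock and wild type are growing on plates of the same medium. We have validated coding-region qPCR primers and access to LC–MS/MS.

We will use standard relative qPCR and read the result as transgene expression. That reading would be unsafe if native copies contributed to the signal. In Arabidopsis with both THIC and THI1 added to an intact genome, free thiamin can exceed ten times normal while neither transcript total moves much. The presumed reason is that the endogenous copies decline, THI1 included, despite its lack of a riboswitch. Such plants must be judged on construct-specific transcripts and vitamers measured one by one.

Our recipient has no THIC gene to turn down. Every THIC transcript in these lines comes from the construct, so the existing primers answer the question.

1. Harvest three plates per genotype at the same age and time of day, because THIC expression follows a daily rhythm. Freeze part of each harvest for chemistry.
2. Extract RNA, treat it with DNase and prepare cDNA. Include controls without reverse transcriptase, and use the recipient stock as the negative control.
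3. Amplify THIC and two stable reference genes. Subtract the mean reference Cq from the THIC Cq to obtain ΔCq.
4. Subtract the mean wild-type ΔCq to obtain ΔΔCq. Provided that the product approximately doubles each cycle, report 2^(−ΔΔCq), with confidence intervals based on variation among plates.
5. Shortlist the lines closest to one. That value means the construct supplies about as much transcript as the normal gene does at the sampled hour.
6. Characterize the shortlist by measuring free thiamin and its mono- and pyrophosphate. Repeat this on medium without thiamin to confirm that the lines make their own supply.

We will retain lines with near-normal expression, growth and vitamin content. A separate construct-specific assay would count the same molecules again, so none is planned.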